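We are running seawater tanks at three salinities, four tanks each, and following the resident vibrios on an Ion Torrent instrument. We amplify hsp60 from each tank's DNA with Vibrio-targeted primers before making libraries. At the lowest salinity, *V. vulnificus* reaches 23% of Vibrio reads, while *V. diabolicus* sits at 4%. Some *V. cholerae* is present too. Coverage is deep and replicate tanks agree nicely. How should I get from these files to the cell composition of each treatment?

Plotting those reads as cells would probably exaggerate *V. vulnificus* and *V. cholerae*. Your 23% might represent about a tenth of cells, while *V. diabolicus* can be undercounted severalfold, so even their order is uncertain. The two inflated species hold an hsp60 copy on each chromosome, and primer affinity may also favor them. Both influences act before sequencing, so your choice of instrument does not remove them. Neither depth nor replication exposes a bias common to all tanks.

I would proceed as follows.

1. Assemble hsp60 references from genomes, trim them to your amplicon, and include and label both copies.
2. Discard off-target reads, which may be the majority. Begin by requiring 90% identity to a Vibrio reference, as looser cutoffs can admit *Photobacterium*.
3. Assign the remaining reads, pooling copies within species.
4. Make even and uneven mixtures of counted cells of your main species. Give them the same extraction, PCR and Ion Torrent workflow as the tanks. This is the essential step, and halving two species' reads cannot replace it.
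5. Use the even mixture to obtain e = read share / cell share for each species.
6. Convert each tank's read shares r to cell shares with p_i = (r_i/e_i) / Σ(r_j/e_j). Vary e for uncalibrated species and report the resulting interval.
7. Apply the formula to the uneven mixtures and judge uncertainty from how far it misses. Include one resembling your low-salinity community, since inflation shrinks as efficient species take over.
8. Measure total Vibrio by qPCR to identify tanks likely to yield few usable reads.

Compare treatments using the corrected shares. The rough sizes I gave have a slim basis, and different primers, strains, cycling or accompanying species could change even the direction. Your own mixtures will show what holds for you.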